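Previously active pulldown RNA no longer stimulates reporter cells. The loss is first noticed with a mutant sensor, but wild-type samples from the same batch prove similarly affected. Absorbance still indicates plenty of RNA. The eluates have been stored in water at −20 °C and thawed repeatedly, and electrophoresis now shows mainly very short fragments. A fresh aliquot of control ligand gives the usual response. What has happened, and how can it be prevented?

The RNA has degraded, most likely through trace RNase acting during repeated thaws. Fragments still absorb at 260 nm, so the concentration looks fine. The wild-type loss argues against a mutant effect, and the fresh control clears the reporters and transfection.

These eluates can't be rescued, so repeat the pulldown unless you have an unthawed aliquot that still runs intact.

1. Replace the water and buffers, use RNase-free plastics, and include RNase inhibitor during lysis and binding.
2. Extract the beads promptly with TRIzol or a column, since carried-over protein can include nucleases.
3. Dissolve the RNA in 1 mM sodium citrate at about pH 6.5, or 10 mM Tris pH 7 with 0.1 mM EDTA, to limit hydrolysis.
4. Store single-use aliquots in low-binding tubes at −80 °C and thaw on ice. Keep a reserve as an ethanol precipitate.
5. Record size profile and activity when fresh, and compare mutant and wild type only with matching storage histories.

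To find the source, incubate intact RNA with the old water or a little eluate for an hour at 37 °C and run it beside a clean-water control. If new preparations are already fragmented before freezing, look at lysis and the IP instead.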